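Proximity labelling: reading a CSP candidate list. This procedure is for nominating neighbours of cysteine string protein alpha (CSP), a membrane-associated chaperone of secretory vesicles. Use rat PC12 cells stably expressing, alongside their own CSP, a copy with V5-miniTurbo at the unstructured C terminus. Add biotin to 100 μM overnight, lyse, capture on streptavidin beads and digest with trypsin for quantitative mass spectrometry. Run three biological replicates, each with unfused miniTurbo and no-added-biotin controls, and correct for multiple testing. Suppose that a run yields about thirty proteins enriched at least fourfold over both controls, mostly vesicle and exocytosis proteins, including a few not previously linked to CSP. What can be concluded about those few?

I first want to know what each comparison removes. The no-added-biotin sample accounts for naturally biotinylated proteins, bead binders and labelling from biotin already in the medium. Unfused miniTurbo accounts for proteins that are simply abundant or easy to label. Passing both at fourfold, with correction for multiple testing, makes ordinary background an unlikely explanation.

Could the tag or the extra expression put CSP somewhere it does not belong? That error would not cancel against either control. To explain the new hits, though, a substantial pool would have to be misplaced, and I would expect it to leave a signature of endoplasmic reticulum, Golgi or degradation proteins. Instead, vesicle and exocytosis proteins dominate. The tag is also on a flexible tail, away from the J domain and the palmitoylated cysteine string that anchors CSP. I cannot exclude a minor stray pool contributing an individual hit, but mistargeting is a poor explanation for this list.

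The other difference is that the fusion sits on a membrane while the free enzyme roams the cell. A protein sharing the vesicle surface can therefore be enriched without binding CSP, especially with overnight labelling, which accumulates brief encounters. That effect could easily reach fourfold and would matter if I were claiming specific binding partners. The aim here is to nominate neighbours, however, and a protein on the same vesicle qualifies.

I would conclude that those few are credible new candidate neighbours of CSP in PC12 cells, probably coming within roughly ten nanometres of the tagged protein at some point during labelling. The familiar proteins recovered alongside them strengthen that nomination. I would not yet call them direct binders, chaperone clients or functional partners. They merit follow-up, for example by proximity ligation with endogenous CSP, then binding or functional assays.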